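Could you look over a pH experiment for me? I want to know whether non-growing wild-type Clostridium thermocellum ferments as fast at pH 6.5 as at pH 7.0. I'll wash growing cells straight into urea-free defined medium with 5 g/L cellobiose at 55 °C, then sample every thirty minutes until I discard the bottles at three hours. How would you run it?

Leaving out nitrogen causes trouble when an assay runs beyond about a day, because fermentation then stops with roughly half the sugar left. Your bottles are finished at three hours, well before that, so urea omission suits this experiment.

Wash anaerobically, divide one suspension between the two pH values, and include sugar-free and complete-medium controls. Follow OD to confirm arrest. Measure products, cellobiose and glucose, and calculate rates per biomass from moles of cellobiose consumed minus half the moles of glucose released. Go ahead with the urea-free medium.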